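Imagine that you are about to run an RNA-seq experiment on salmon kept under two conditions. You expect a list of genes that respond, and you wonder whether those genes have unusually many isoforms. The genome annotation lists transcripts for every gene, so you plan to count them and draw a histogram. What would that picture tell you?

It would tell you what the annotation contains, and an annotation can have a ceiling. In Ensembl's release 112 of Atlantic salmon Ssal_v3.1, the counts end at ten. Take that at face value and you have turned a feature of a file into a limit on the fish.

Other releases need their own check. So, before you plot, tabulate transcripts per gene in the entire unfiltered file, and look for a sudden stop or a heap at the maximum. Label any such ceiling "this many or more", and tell your reader what proportion of each gene set reaches it.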